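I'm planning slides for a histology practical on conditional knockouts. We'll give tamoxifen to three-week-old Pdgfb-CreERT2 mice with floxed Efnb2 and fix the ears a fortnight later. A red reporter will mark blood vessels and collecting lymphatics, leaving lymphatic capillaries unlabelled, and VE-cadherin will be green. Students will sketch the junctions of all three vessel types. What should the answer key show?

Your three vessel types aren't independent, because one pours its contents into another. A reporter shows where recombination happened, but the consequences can travel along such connections. Your unlabelled capillaries empty into red collectors, so a key equating unlabelled with normal would penalise the students who draw accurately.

Show disrupted junctions in the collectors, and irregular, disorganized buttons in the capillaries too. Two weeks is enough for this without further treatment, probably owing to impaired drainage. Don't draw neat zippers or specify a percentage, as neither is established. The blood vessels, as it happens, keep normal junctions despite being red.

Give each student a second slide from a tamoxifen-treated, Cre-negative littermate as the example of normal buttons. Have them locate capillaries by blind ends and collectors by valves, and then compare each with its counterpart on that slide.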